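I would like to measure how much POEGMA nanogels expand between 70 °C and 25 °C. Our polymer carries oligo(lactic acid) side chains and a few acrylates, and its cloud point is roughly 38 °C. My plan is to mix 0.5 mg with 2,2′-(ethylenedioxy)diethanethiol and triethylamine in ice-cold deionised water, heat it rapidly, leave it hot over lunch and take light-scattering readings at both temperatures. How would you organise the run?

What stands out is that your reagents start in water. Particles made that way vanish on cooling, leaving you no swollen diameter to measure.

Put your polymer, catalytic triethylamine and 97 µL of dithiol stock (0.97 g/L in tetrahydrofuran) into 1 mL of tetrahydrofuran. Working in a hood with the vial vented, feed this drop by drop into 3 mL of salt-free water at 70 °C, stirring hard. Keep it there for two hours. Expect particles of around 150 nm that nearly triple in diameter at 25 °C, and take both readings on that batch.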